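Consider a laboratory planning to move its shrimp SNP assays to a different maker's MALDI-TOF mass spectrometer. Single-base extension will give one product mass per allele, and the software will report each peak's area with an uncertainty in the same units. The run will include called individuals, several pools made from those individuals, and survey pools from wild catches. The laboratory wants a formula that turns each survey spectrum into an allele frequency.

Begin with what an area contains: signal from an extension product, plus whatever background is integrated with it. A heterozygote has two substantial peaks, so trimming a little from each hardly alters their balance. A homozygote has one, and its departure from the ideal ratio depends on whatever is recorded at the other mass.

This may be why, in Sequenom genotyping of Black Tiger shrimp, deducting the reported uncertainties can sharply tighten homozygotes with little movement of heterozygotes. The new instrument supplies the same quantities, so build its calculation as follows.

1. Define a = area_A − uncertainty_A and b = area_B − uncertainty_B for all samples. Going straight to a raw ratio would carry any removable scatter into the calibration.

2. Remove assays with little total signal. One Sequenom cutoff is a + b below 3, but choose yours to suit the new area scale. Replace surviving negative values with zero.

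3. Pure A lies along one axis and pure B along the other, π/2 radians away. The B proportion on this angular scale is thus p = atan2(b, a)/(π/2).

4. Find the mean and standard deviation of p for each called genotype at each SNP.

5. An all-A pool should read like an AA animal, an even pool like AB, and an all-B pool like BB. Interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside them. Anchoring only the heterozygote would assume that homozygotes read 0 and 1, yet they can stay far from there after subtraction.

6. Because the platform is different and subtraction could wipe out small genuine peaks, repeat the calibration with untouched areas. Compare both versions with allele counts in the pools of known members.

If subtraction separates the clusters better without increasing those pools' errors, use it for the wild catches. Otherwise, process them with untouched areas and the three-point calibration.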